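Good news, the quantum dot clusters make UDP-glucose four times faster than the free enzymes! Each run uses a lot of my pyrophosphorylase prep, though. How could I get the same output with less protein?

Start by using a quarter as much of the whole cluster preparation, which should roughly match your old free-enzyme output. To keep today's faster rate, cut only the pyrophosphorylase, since it may be in excess. Try 100%, 50%, 25% and 12.5% of the current amount in small reactions, holding the other enzymes fixed and scaling the dots to total protein. Take the lowest loading that gives about 90% of your present yield.

If output drops straight away, that enzyme is limiting, and these should stretch it:

- Add inorganic pyrophosphatase at around 1 U/mL, if you haven't already. Removing pyrophosphate suppresses the reverse reaction, and the enzyme is cheap.

- Keep it supplied by raising the upstream enzymes and using saturating UTP, with magnesium a few millimolar above total nucleotide.

- Run for longer. Half the enzyme for twice the time often gives the same amount of product, provided it stays active.

- Reuse the clusters by feeding in more substrate, or try recovering them on a 100 kDa spin filter, checking for losses on the membrane.

If you're using His-tagged multimers, also try adding them in pathway order, 10 minutes apart, with an equal share of the dots before each. This can raise flux, probably by incorporating more enzyme and keeping consecutive steps close. Results are mixed, so compare with a premixed batch.

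Use low-binding tubes as the concentration comes down, and freeze the prep in single-use aliquots so that repeated thawing doesn't eat up your savings.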